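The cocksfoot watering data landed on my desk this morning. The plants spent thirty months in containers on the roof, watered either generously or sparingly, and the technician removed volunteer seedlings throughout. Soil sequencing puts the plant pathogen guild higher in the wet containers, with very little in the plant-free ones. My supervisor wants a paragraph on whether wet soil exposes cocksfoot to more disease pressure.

What else was living in those containers? Thirty damp months would suit moss, and removing seedlings would not touch it. A fungus parasitising that moss would be filed under plant pathogens alongside real cocksfoot enemies. The low plant-free values tempt me to assume the grass is the host, yet a canopy also shelters whatever grows beneath it.

My paragraph therefore has to wait for three jobs.

1. I need to see who moved. For each variant and genus, I compute (wet mean share − dry mean share)/(wet guild mean − dry guild mean).
2. I need host records for the biggest movers, after checking their names. Pyrenophora would be plausible on a grass, whereas Eocronartium points to moss.
3. I need abundance and diversity estimates with and without the dominant taxon and any specialists on other hosts.

An effect resting on one fungus gets reported under that fungus's name, and counts as cocksfoot pressure only if it plausibly attacks cocksfoot. Being dominant does not disqualify it. Soil reads cannot prove a host, so I will also go upstairs, record moss cover and bag moss and grass separately for sequencing.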